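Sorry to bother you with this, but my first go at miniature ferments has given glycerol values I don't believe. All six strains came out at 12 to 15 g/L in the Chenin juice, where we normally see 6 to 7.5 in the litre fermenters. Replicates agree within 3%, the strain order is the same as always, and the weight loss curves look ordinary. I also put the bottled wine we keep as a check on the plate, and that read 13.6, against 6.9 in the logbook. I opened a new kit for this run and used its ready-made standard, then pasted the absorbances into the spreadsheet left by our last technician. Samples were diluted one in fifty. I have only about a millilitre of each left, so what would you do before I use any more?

Compare the new standard's concentration with the one the spreadsheet assumes. Your check wine is 1.97 times its logged value, so the ferments are probably fine, and a standard half as concentrated as the old one would explain everything. Dividing by 1.97 puts your strains at about 6.1 to 7.6 g/L.

If the concentrations match, check whether the sheet assumes a one in a hundred dilution, then its volumes, path length and blank subtraction. Also consider whether you diluted a standard meant to be used neat. Once you find the mismatch, just recalculate from your existing absorbances.

If nothing turns up, run only the check wine and new standard against an independently prepared glycerol solution. Keep your samples frozen until the wine reads correctly. A repeat then needs just 20 µL each.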